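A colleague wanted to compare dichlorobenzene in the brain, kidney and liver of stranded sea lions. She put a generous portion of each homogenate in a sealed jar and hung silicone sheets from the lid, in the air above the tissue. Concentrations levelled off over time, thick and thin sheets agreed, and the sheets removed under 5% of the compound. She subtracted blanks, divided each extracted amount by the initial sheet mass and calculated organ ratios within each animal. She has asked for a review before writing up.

The thing to consider in an organ comparison like this is whether lipid entered the silicone. When sheets lie in a homogenate, they absorb a little lipid along with the contaminant dissolved in it. The amount can vary twofold or more among organs and cannot be predicted from their fat content, so each immersed sheet needs correcting by its own gain in weight.

Her sheets, however, hung above the tissue. Dichlorobenzene is volatile enough to cross the air gap, whereas storage fats and membrane lipids are not. Those lipids had no route into the silicone, and the extracted compound represents what was dissolved in the polymer itself.

Her calculation, C = A/m, with A the blank-corrected amount and m the initial sheet mass, is therefore right. The plateau and the agreement between thicknesses support equilibrium, and depletion was acceptably low. She should report the within-animal ratios as they stand, together with their replicate scatter and the incubation temperature. No lipid adjustment is needed.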